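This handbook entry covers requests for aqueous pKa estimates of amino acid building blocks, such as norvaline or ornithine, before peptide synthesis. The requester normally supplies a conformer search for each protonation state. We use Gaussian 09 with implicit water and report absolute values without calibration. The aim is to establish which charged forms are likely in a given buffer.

Computed solvation energies come from enclosing the molecule in a cavity, which some electron density always escapes. Models handle this differently, and ordinary IEF-PCM with UAKS radii can overshoot pKa by roughly two units.

1. Optimize each state's best conformer with IEF-PCM/6-31+G* and obtain thermal corrections there, because zwitterions need solvent to remain stable.
2. Run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. This is the key step, as compensated D-PCM typically saves half a unit to a unit of error.
3. Verify that charge compensation, cavitation, dispersion and repulsion appear in the log. Without compensation, the benefit vanishes.
4. Leave the cavity and basis alone, because the empirical radii probably work best near their calibration conditions.
5. Treat water and hydronium identically so that errors cancel.
6. Convert ΔG for HA + H2O → A⁻ + H3O⁺ (kcal/mol, 298 K, all species 1 M) using pKa = ΔG/1.364 − 1.74.
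7. Include known analogues, because support for this recipe is limited to one compound family and side chains can miss by about three units.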